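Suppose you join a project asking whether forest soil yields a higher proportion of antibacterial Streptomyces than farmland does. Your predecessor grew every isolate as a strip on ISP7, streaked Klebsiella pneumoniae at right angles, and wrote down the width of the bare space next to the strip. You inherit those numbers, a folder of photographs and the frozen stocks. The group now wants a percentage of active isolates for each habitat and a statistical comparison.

Most of you would count the values above zero and run a test. But think about what earns a zero. The indicator only has to grow beside the producer, and it can do that while being completely inhibited farther out. We call this a paradoxical zone, or Eagle effect. The evidence is narrow, but it concerns exactly these organisms on this agar. If such isolates are commoner in one habitat, your counting could create a difference or conceal one.

So your most important job is to reread whole streaks before calculating any percentage. Begin with producer-free controls on the same medium, of the same age. They must grow evenly throughout, and their variation defines how much thinning you will believe.

Now follow each test streak to its end, dividing it into normal growth, impaired growth and no growth. Record the boundaries from the producer's edge, and subtract start from end. A bare stretch running from 10 to 30 mm would be 20 mm of complete inhibition, despite a gap of zero. Total partial inhibition separately. Flag better growth near the producer, and note whether it is confluent or isolated colonies, which may be resistant variants.

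What if the photographs or controls are inadequate? Go back to the stocks. Swab the indicator evenly at 0.5 McFarland, since a dwindling loopful imitates the effect. Make streaks as long as possible, about 2 cm apart, mark both ends, and treat controls identically.

Retest flagged isolates with fresh inoculum, and try reversing your stroke. Depletion follows your hand, whereas true inhibition keeps its distance from the producer. Testing serial dilutions of an extract can support the finding, though the pattern itself establishes neither mechanism nor potency.

Finally, count reproducible inhibition anywhere as activity, reserving "inactive under these conditions" for streaks that match controls throughout. Divide active isolates by those tested in each habitat, and then make your comparison.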